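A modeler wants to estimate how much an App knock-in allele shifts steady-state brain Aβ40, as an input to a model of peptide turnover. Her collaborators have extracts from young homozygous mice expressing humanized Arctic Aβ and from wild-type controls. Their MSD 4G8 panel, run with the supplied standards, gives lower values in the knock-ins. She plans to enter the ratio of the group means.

Recalibrate before taking that ratio, reading knock-ins against synthetic Arctic Aβ40 and controls against mouse Aβ40, each in matched buffer.

The reason is that each reading is R = fC, the true concentration times a detection factor for that peptide. Dividing knock-in by control gives R₁/R₀ = (f₁/f₀)(C₁/C₀). The Arctic residue sits where 4G8 binds, so a low ratio could mean either less peptide or weaker binding. Matching standards bring each f close to 1, leaving the C₁/C₀ that the model needs.

It does not follow that 6E10 would detect more. The factor f compares two peptides within one kit, whereas sensitivity depends on each kit's signal from tissue relative to its background noise. Thus 4G8 can under-read Arctic Aβ and still be the more sensitive option, as it appears to be in such brains. That ranking is only lightly supported. To verify it, dilute one knock-in pool on both kits and see which stays quantifiable longer with acceptable linearity and recovery. The wild-type controls need 4G8 regardless, because it recognizes mouse Aβ.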